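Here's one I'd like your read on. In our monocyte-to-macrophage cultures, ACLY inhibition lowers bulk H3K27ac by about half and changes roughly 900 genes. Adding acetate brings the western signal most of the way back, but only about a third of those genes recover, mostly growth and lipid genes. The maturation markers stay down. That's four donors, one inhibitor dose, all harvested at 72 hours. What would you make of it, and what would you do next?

My read is that acetate restores enough acetyl-CoA for bulk acetylation and the growth and lipid genes, while maturation depends on something it hasn't fixed. You can't yet call that acetylation-independent, because a western says little about individual enhancers.

I'd consider three explanations, in this order:

- Maturation enhancers remain underacetylated or missed an early window. Acetyl-CoA made from acetate by ACSS2 can't always replace ACLY's supply for differentiation, possibly because they feed different pools, though that needs testing in macrophages. Run spike-in normalized H3K27ac CUT&RUN or ChIP at about 24 and 72 hours. Enhancers that stay low support this, whereas restored enhancers beside silent genes point elsewhere.
- The inhibitor has off-target or toxic effects, a real concern with ACLY compounds in macrophages. Use the lowest dose that reduces H3K27ac, and compare an unrelated inhibitor or ACLY knockout by Cas9 RNP. If efficient knockout spares maturation, suspect the drug. If it blocks maturation, and re-expressing ACLY rescues where acetate doesn't, the source probably matters.
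- Maturation is simply delayed. Extend cultures to day six or seven, including a washout arm, and check phagocytosis as well as markers.

I'd start with the cheap experiment: three inhibitor doses, with 5 mM acetate from the outset or from 24 hours, reading viability and maturation by flow on days three and six. Include each dose without acetate, and acetate alone, in case the bypass itself holds maturation back. Save sequencing for the informative conditions.

Meanwhile, plot each gene's degree of rescue, paired by donor, because significance cutoffs can make partial recovery look like none. Motif enrichment near the unrescued genes may also suggest which transcription factor to pursue.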